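## Two phages in a plaque-purified stock

A stock that has been plaque-purified at least three times can still hold two unrelated phages. This happens in at least one stock of soil myoviruses grown on a field isolate identified as *Paenibacillus larvae*, while similarly purified stocks, even on the same host, show only one phage.

The usual approach is to count three rounds as proof of purity. That risks crediting one phage with the host range, plaque appearance or lysogeny results of a mixture. A mixed stock can give clear plaques and no stable lysogen even when a close relative of one member gives hazy plaques and stable lysogens. Whether mixing hides lysogeny or widens host range is unproven.

The source of the second phage is also unproven. Particles could stick together, or the host could release a prophage. Alternatively, purification could succeed and contamination follow during handling. The frequency of mixtures with other hosts, phages or protocols is unknown, so allow for one in your own system.

## What genomes and particles reveal

Sequence assembly is a workable way to expose a mixture. With over 100-fold coverage of each, two unrelated phages assemble into separate genomes, although rare or closely related contaminants might escape notice.

Electron microscopy can corroborate the result. Measure capsids and tails on at least three intact particles of each apparent type, and look for separate size groups. Tails can differ clearly where capsids differ little.

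To pair genomes with particles, compare the ratio of tape measure gene lengths with the ratio of tail lengths. If they agree, provisionally assign the longer gene to the longer tail. Do not rely on tails alone, since nearly identical phages can differ by about 30% in measured tail length.

## Deciding whose host range you have

By default, attribute every phenotype to the stock. To check purity, assemble all reads from the stock you assayed de novo, sequencing it once if necessary. Inspect every well-covered contig and the reads across suspicious regions.

If you find one phage genome without mixed bases, treat the stock as one phage, but confirm the identity of sparse plaques on a new host by PCR.

If you find a second phage genome or mixed bases, first try regrowing each phage from a plaque that PCR or sequencing shows carries only its genome, on a host lacking both. Report results for the mixture until you have verified and retested the separate stocks.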